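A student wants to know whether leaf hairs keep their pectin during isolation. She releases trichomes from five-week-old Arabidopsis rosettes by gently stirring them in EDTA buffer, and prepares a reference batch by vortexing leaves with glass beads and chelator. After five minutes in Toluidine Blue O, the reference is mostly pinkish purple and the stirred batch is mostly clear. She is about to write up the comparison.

**1. Has stirring removed the pectin?**

Her slides cannot tell her. Five minutes is enough for vortexed trichomes, but stirred ones should get about an hour. Beads probably damage the wall and speed dye entry, although this explanation is unproven. A short stain can therefore miss most of the positive cells in a gentle preparation.

**2. How should she repeat the staining?**

She should wash the trichomes into phosphate-buffered saline, mix 20 µL with 20 µL of 0.02% (w/v) aqueous dye, and leave them in the dark for at least an hour. Aliquots read at 5, 30, 60 and 120 minutes will show when the pinkish purple fraction has stopped rising in both batches. She should compare them at that time, counting faint and clear cells separately.

**3. What would justify suspecting pectin loss?**

Both the long stain and a separate Ruthenium Red stain would have to be weak, and she would still need chemical confirmation. If Ruthenium Red colors the walls, pectin is present, though partial loss remains possible.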